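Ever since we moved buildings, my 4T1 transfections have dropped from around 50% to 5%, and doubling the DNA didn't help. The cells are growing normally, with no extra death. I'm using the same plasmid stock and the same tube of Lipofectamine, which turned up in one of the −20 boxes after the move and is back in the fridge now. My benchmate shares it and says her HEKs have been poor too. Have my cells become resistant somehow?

Your cells are very unlikely to be resistant. The Lipofectamine was almost certainly damaged by freezing, which disrupts the lipid particles, and returning it to the fridge won't restore them. That explains why extra DNA did nothing and why your benchmate's normally easy HEKs are suffering too.

- Replace the tube, or borrow some that has stayed at 4 °C. If it's Lipofectamine 3000, replace the P3000 too.
- Go back to your original DNA amount and ratio, since extra DNA without extra lipid can make poorer complexes.
- Confirm it by running old and new reagent side by side on your 4T1s and her HEKs, using the same GFP plasmid. You should know in 24 to 48 hours, and if the new tube works, discard the old one.

If both tubes fail, try fresh Opti-MEM and a plasmid that's working in another lab. Then check the incubator's CO2 and temperature independently, since calibration can shift in a move, and test for mycoplasma, which can hide in normally growing cultures. If the HEKs recover but your 4T1s don't, thaw an early vial.

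It's also worth checking what else traveled in that −20 box, as other fridge reagents, particularly bead slurries and PE or APC antibody conjugates, may have been damaged too.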